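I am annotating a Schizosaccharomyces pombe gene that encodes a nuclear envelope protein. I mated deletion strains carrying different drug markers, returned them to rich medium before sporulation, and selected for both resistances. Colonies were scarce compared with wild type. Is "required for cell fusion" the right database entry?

The protein sits in the nuclear envelope, and fission yeast fuses its nuclei right after its cells. Your mutants might merge normally and then fail to found double-resistant colonies, because the count also depends on outgrowth.

Label one parent's cytoplasm and score about 100 mating pairs per cross for transfer. Express the fused fraction relative to wild type (F), and do likewise for double-resistant colonies per total colonies (R). Use your annotation only if F is low. Normal F with low R suggests a later failure, which you should examine by staining nuclei.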